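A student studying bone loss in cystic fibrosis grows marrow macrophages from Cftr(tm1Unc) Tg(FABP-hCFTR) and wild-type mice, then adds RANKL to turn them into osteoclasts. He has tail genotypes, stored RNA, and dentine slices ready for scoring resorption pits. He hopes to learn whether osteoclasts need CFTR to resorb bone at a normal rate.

Question 1. Would equal pit areas show that CFTR is unnecessary?

No. Macrophages of this strain, his starting cells, express the human CFTR transgene intended for the gut. If expression persists in osteoclasts, it could conceal a defect. Neither persistence nor functional rescue should be assumed, and tail DNA settles neither.

Question 2. How can he find out what his osteoclasts express?

He should assay their DNase-treated RNA twice, once for the disrupted region of mouse Cftr and once for human CFTR. His controls are wild-type cells, human epithelial cells expressing CFTR, and tubes without reverse transcriptase. If he uses primers shared by both species, a product without a mouse-specific signal implicates the transgene, and sequencing distinguishes it from residual mouse message. He should also probe for protein with an antibody covering both species.

Question 3. Which change would most strengthen the experiment?

He should repeat it with Cftr-null donors free of the transgene and their wild-type littermates, again verifying the differentiated cells. Scoring more slices cannot remove CFTR from the original cultures.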